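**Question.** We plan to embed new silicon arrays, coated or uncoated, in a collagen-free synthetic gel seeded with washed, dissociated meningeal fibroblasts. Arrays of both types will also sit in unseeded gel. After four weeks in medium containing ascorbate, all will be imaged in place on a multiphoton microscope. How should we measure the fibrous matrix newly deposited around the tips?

**Model answer.** Optical background from the device or coating is the obvious concern, but the unseeded gels will measure it.

The natural readout is second-harmonic generation, which would make collagen alone stand for new growth. Such shorthand misleads when a second source carries the marker, much as precursors in mouse marrow cultures share dendritic cell markers and get counted with them. On arrays pulled from cortex, that source is native pia, which can cover the tips and pass for scar. Recognising it takes a vessel match to a pre-insertion photograph, followed by recordings to judge penetration.

These cultures begin with no membrane or collagen matrix, so the fibrils must have formed during the experiment. Collect second-harmonic stacks at fixed settings, subtract the matching blank, and measure signal within a fixed distance of each tip. Report it as new fibrillar collagen, comparing coatings across independent cultures.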